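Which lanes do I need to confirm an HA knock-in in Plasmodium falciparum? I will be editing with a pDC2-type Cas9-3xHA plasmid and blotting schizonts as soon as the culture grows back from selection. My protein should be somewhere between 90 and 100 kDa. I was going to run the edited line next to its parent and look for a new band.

Add a third lane containing a line whose only HA-tagged protein is the same Cas9. Edited parasites can keep expressing Cas9 after selection, and anti-HA picks it up at about 168 and 95 kDa. Both bands are new relative to the parent, so your two lanes could pass off the smaller one as your protein. Giving the target a tag that Cas9 lacks avoids this altogether. If you stay with HA, image the full blot, confirm the third lane's 168 kDa band, and accept only a band that both controls lack.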